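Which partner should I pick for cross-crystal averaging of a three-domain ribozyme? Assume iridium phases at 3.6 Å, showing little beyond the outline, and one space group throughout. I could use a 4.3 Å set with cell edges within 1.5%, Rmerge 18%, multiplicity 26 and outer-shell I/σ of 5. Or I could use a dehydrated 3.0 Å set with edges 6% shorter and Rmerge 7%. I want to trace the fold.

Best answer. That 18% will alarm people, but at your multiplicity it means an Rpim of about 3.6%, which is fine.

Look instead at how much the sharper sample has been altered. Averaging reinforces only what coincides, so an object that changes shape between measurements gets smeared. Your RNA's domains could have pivoted as the lattice tightened, and one operator would then spoil the map, making usable phases look hopeless. This reasoning comes from limited experience with protein, where hinging is only the probable culprit, so treat it as a suspicion for RNA.

Take the 4.3 Å set first. Mask the tentative helices in your density-modified map, start the operator near identity, and check whether connectivity improves. If it does, use each domain's averaged density as a separate molecular-replacement model against the 3.0 Å data. Comparing the placements should show whether the domains moved, and combining them should give you phases at the higher resolution.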